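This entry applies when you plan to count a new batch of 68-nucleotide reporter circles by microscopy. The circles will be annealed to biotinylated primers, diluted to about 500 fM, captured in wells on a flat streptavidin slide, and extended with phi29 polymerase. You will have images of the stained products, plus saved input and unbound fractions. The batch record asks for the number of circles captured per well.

1. Amplify with 15% PEG 4000, which can give about one round, bright spot per circle. In buffer alone, products can spread into faint, multi-peaked patches that are missed or split.
2. Omit compaction oligonucleotides, since they can produce far fewer spots.
3. Image a no-PEG well with identical settings, because these effects are established on only one slide product.
4. Measure input minus unbound circles by digital PCR across a dilution series, since linearity alone can conceal losses. Record spots as circles only if the two measures agree.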